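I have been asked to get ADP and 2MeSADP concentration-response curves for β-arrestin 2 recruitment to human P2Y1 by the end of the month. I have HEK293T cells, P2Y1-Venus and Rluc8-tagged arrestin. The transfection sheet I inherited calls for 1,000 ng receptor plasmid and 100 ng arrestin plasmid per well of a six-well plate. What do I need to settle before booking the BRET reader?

The receptor dose matters most. P2Y1 is constitutively active, so that tenfold excess could recruit the arrestin before I add anything, leaving two good agonists looking inactive.

I'll keep arrestin at 100 ng and screen 1, 3, 10, 30, 100, 300 and 1,000 ng receptor, balancing with empty vector. Merely halving the dose could leave me on the plateau. Each transfection gets vehicle, 10 µM agonist or 10 µM of the inverse agonist MRS2500 for 15 minutes.

From the acceptor/donor emission ratios, I need net basal BRET (vehicle minus donor-only) and ΔBRET (ligand minus vehicle). A high baseline that drops with MRS2500 but barely rises with ADP will mean too much receptor. As I dilute, that drop should fade while the agonist response emerges. I'll run my curves wherever positive ΔBRET is largest and reproducible, probably near the low end.

I should also confirm that donor counts hold steady and the baseline falls with receptor dose. Repeating the baseline with 0.2 U/mL apyrase will test for released nucleotides, although it cannot fully exclude local release or replace lowering expression.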